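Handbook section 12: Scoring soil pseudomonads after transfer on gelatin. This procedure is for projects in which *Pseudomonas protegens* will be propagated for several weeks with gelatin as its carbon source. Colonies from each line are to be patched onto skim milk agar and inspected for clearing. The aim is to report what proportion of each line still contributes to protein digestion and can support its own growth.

Validate the milk score before reporting it. In casein-passaged *P. aeruginosa* PAO1, rpoS mutants clear milk normally, yet grow poorly alone and outgrow cooperators when rare. They can approach one cell in four within three weeks. A plate with N-acetyl-L-glutamate (NAG) as sole nitrogen source exposes them. Neither the problem nor the test necessarily carries over to our species on gelatin.

1. Obtain the ancestor and its rpoS null mutant. This pair matters most, as it shows whether the test detects RpoS loss in our strain.

2. Pour M9 agar with 0.5% NAG and 0.5% sodium pyruvate. Omit ammonium, which would let cells grow without using NAG.

3. Patch both controls and about 90 milk-clearing isolates from a late transfer. These are the isolates that milk alone would accept.

4. Incubate and flag absent or marginal growth. PAO1 is read after 24 hours at 37°C, but use our strain's normal temperature so that heat stress does not confuse the score.

5. Retest passing isolates in liquid NAG for 18 hours from an OD600 of 0.05, because plates can miss partial mutants. Judge against our controls. For orientation, wild-type PAO1 exceeds 1, nulls barely grow, and partial mutants can sit near 0.2.

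6. Sequence rpoS in several flagged isolates, since poor growth does not identify a mutation.

7. Grow those isolates on gelatin for 24 hours, separately and mixed 1:99 with a cooperator, alongside a few unflagged controls. Cheating means weak growth alone but faster growth than the partner. Match psdR status where applicable, since its loss speeds PAO1's growth on casein.

8. Choose the routine. If the ancestor and null separate on NAG, screen every isolate on it and withhold failures from the cooperator total. If they look alike, classify isolates by rpoS sequence and unaided growth on gelatin.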